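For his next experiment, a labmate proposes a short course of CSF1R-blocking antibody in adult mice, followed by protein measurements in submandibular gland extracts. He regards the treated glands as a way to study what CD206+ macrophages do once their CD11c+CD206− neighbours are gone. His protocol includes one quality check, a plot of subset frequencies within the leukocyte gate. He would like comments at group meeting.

A subset frequency comes from dividing its events by all CD45+ events, and in this gland macrophages supply most of that total. When the antibody strips out CD11c+CD206− cells, the total contracts. The CD206+ share can therefore stay level, or even rise, while those cells are being lost.

That matters because their survival is inconsistent across laboratories. They can be comparatively well preserved, or they can fall steeply with the other subset. Dose or route might contribute, but the cause is unresolved.

He needs cells per gland under his own conditions. Three or four treated mice and as many isotype recipients, matched for age and sex, make a suitable pilot. He should digest one gland per animal and count both subsets with beads, then cross-check the opposite gland in sections stained for IBA1 and CD163, a surrogate for CD206.

Loss of CD206− cells with preserved CD206/CD163+ numbers in both assays would establish numerical selectivity, although the survivors might behave differently. A fall in both would defeat his design. He should cost the project for that possibility and postpone the protein work until the counts are in.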